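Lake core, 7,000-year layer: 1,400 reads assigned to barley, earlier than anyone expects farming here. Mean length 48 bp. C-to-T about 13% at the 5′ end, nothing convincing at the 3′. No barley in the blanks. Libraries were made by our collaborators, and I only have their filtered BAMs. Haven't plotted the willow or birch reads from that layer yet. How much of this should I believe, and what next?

I'd treat it as plausibly ancient DNA, but not yet as evidence of farming. The lengths, 5′ damage and clean blanks are encouraging. The missing 3′ signal could come from library chemistry or processing, and my bigger worry is misassigned wild grass.

1. Plot willow and birch first, checking both C-to-T and G-to-A. If they also lack 3′ damage, the asymmetry is technical. If they have it, suspect the barley assignment or sampling noise, since only a few hundred reads inform each terminal estimate.

2. Ask for raw reads, including blanks, and the exact protocol. You need the library type, polymerase, any UDG step, and any trimming, masking or damage filtering. Selecting reads for damage would invalidate that 13% as evidence. Ask about adaptor dimer removal too, since some single-stranded protocols do this with UDG, which also attacks the sample's uracils and can erase the 3′ signal.

3. Deduplicate and map competitively against barley, wild Hordeum, Elymus, Leymus, wheat and rye. Real barley should remain the best match across all seven chromosomes, outside repeats and organelles. Recheck damage on the survivors.

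4. Examine neighbouring and much older layers. Barley that tracks wild grass abundance suggests misassignment, while a tail below farming layers suggests mixing or coring carryover.

If it holds up, get an independent extraction, ideally with capture, and look for cereal pollen. Date terrestrial macrofossils from that layer too, because hard water can make bulk sediment dates centuries or more too old.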